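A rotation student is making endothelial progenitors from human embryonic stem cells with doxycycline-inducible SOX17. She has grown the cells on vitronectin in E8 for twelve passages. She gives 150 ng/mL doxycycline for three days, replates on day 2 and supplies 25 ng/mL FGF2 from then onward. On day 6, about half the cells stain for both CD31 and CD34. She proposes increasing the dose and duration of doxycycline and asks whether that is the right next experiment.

**Question 1. When should disappointing purity send you back to the medium used before induction?**

It should do so when the stem cells were expanded in an albumin-containing medium such as mTeSR1. Such cultures can stall near 60% despite adequate induction, and several passages in albumin-free E8 may raise purity considerably, although the evidence rests on one line.

**Question 2. Does that explanation fit her cultures?**

It does not. Twelve passages in E8 is well beyond the three or so suggested for adaptation. She has no medium change to make and can keep her present stock.

**Question 3. What should she do next?**

She should proceed with her proposal, because weak or brief SOX17 induction reduces conversion. She should give at least 500 ng/mL doxycycline for at least four to five days, keeping the day 2 replating and the FGF2 unchanged. Running her old schedule alongside, with controls lacking doxycycline or FGF2, will show whether it helps. She can then choose a harvest day from CD31/CD34 co-staining and VE-cadherin on days 5–8.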